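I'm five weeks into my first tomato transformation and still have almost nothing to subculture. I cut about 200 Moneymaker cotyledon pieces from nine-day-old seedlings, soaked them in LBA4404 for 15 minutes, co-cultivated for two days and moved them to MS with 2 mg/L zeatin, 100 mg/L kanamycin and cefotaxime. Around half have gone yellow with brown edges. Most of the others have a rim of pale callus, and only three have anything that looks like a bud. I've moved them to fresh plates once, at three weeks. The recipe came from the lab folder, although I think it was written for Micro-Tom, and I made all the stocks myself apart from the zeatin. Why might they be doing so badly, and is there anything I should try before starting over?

Don't start over yet. My best bet is that much of this is normal selection, slowed by too few transfers. Untransformed tissue should yellow on kanamycin, and shoots often take six to ten weeks. Your zeatin and kanamycin levels are standard for Moneymaker too.

These are the causes I'd consider, in order:

1. The plates are going stale. Transfer now and every two weeks, discarding dead pieces, trimming brown tissue and keeping callus in contact with the medium. Use micropore tape, about 25 °C and a 16 hour day. Move budding pieces to 1 mg/L zeatin to elongate, then root shoots at about 2 cm.

2. Few cells were transformed, or infection damaged the edges. Next time, use seven or eight day old cotyledons before true leaves appear, preculture for one or two days, and infect at an OD600 of 0.2 to 0.4 with 100 µM acetosyringone. Handle them gently and blot well.

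3. The medium is limiting shoots. Check your stock calculations and that the zeatin was added after autoclaving. Cefotaxime can also inhibit tomato regeneration, so move half the survivors to 300 mg/L Timentin instead.

4. Selection is too harsh for weak events. Try a portion on 50 to 75 mg/L kanamycin, accepting more escapes, and confirm that your T-DNA carries nptII.

The quickest test is to plate about 20 fresh cotyledon pieces in each of three groups: uninfected without kanamycin, uninfected with it, and infected without it. Keep cefotaxime in all three. The first should bud within three or four weeks, and failure points to the medium or growth conditions. The second should make no shoots. If only the first buds, infection is too harsh. If the first and third both bud, look at transformation rate or selection.

Sow backup seed now. If you have no more green buds by week ten, repeat with these changes and fresh stocks, trying EHA105 or AGL1 alongside.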